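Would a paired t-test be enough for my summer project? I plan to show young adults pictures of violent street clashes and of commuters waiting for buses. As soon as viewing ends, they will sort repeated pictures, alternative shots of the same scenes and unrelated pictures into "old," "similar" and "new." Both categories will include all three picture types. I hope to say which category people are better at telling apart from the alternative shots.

Most people would start by running that test on "similar" answers to the alternative shots, since those look like the correct responses. However, in young adults tested immediately on scenes, scoring "similar" favors negative over neutral pictures, and scoring "new" reverses the order. A small p-value cannot tell you which scoring reflects discrimination, and that question is unresolved.

Give each participant two values per category. One is the fraction of alternative shots called "similar" minus the fraction of unrelated pictures called "similar." The other is the fraction of alternative shots called "new" minus the fraction of repeats called "new."

Run your paired comparison on each and report both. Include every response fraction, plus recognition, which is the fraction of repeats called "old" minus the fraction of unrelated pictures called "old."

With matching rankings, go on to your conclusion. With opposite rankings, say that the answer depends on scoring. Then try a separate test using fresh pictures, in which people pick the original from beside its alternative shot, before you call either category better discriminated.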